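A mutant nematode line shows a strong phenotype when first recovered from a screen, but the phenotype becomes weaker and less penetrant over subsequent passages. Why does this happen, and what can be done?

Most often, passaging has selected for healthier, less affected animals. If the mutation slows growth or reduces fertility, any worm with a milder phenotype leaves more offspring, and chunking lets its descendants take over. The founder may have been heterozygous, so that the mutation itself is being lost. Alternatively, the mutation is fixed but the background is changing, since mutagenized animals carry many other variants and can lose an enhancer or accumulate a suppressor.

Conditions are the next suspect, because temperature, food, starvation, contamination and drug batch can all change penetrance. Less often, the original phenotype was epigenetic and fades over a few generations, which is particularly worth considering with RNAi or transgene silencing. The founder may also simply have been an extreme example of a variable phenotype.

To distinguish these, thaw the earliest stock and score it beside the current line and the parent, after about three well-fed generations at the screening temperature. If only the early stock is strong, the line has changed. If both are weak, check conditions first. Also single 20 or so animals, both strong and weak, and score their broods. Strong animals that keep producing normal offspring in Mendelian proportions suggest heterozygosity, while families that breed true at different strengths suggest modifiers. Similar broods regardless of the parent point to inherent incomplete penetrance, the environment or an already fixed suppressor. Genotype them if you know the lesion.

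To recover the line, pick strongly affected individuals for several generations, or backcross to the parent and reisolate strong F2s to remove a suppressor. If backcrossing weakens the phenotype, or only about one F2 in sixteen shows it, suspect that two loci are needed. A lost allele or enhancer has to come from an earlier stock, and old starved plates often hold viable dauers. Sequencing strong and weak sublines can reveal the difference.

Once the phenotype is back, freeze several vials immediately, balance the mutation if it is deleterious, and thaw afresh every few months.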